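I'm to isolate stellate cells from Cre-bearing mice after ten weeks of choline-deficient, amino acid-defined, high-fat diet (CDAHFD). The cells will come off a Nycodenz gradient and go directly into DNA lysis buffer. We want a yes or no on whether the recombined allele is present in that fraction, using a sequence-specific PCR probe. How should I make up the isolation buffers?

A diseased organ can bring its own microbes, however cleanly I work, and they multiply once given warmth and time. That is a real difficulty with CDAHFD. Cultures can be contaminated every time while chow cultures stay clean, probably by gut bacteria lodged in the liver. For culture, I'd want antibiotics from digestion onward.

But these cells are lysed straight away. Bacteria may well come along, yet they can neither create a recombined mouse allele nor reverse the recombination. Nor must I separate the fragile, droplet-rich, green-autofluorescent cells, apparently stellate, that these livers yield, since the question concerns the whole fraction.

I'll make ordinary buffers without antibiotics, digest with the 375 U/mL collagenase I and 2 U/mL dispase suited to this liver, and run the PCR with its usual controls.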